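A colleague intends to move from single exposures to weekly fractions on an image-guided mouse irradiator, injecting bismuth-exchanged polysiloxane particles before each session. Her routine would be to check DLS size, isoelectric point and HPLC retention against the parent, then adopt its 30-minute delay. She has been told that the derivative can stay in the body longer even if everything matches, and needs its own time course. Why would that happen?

The cause is unsettled, but the behavior is established. In mice with subcutaneous tumors, acid-treated, bismuth-exchanged polysiloxane circulates longer than its matching parent and stays in tumor for about a day instead of hours.

One possibility is that processing removes the smallest particles. Kidney filtration drops steeply around 6–8 nm, so a small shift that DLS overlooks would matter. Changed protein binding and slower breakdown in blood are other candidates. Taylor dispersion analysis offers a second look at size, but sizing in buffer could miss those last two mechanisms.

Her routine therefore needs a direct measurement, which works whichever explanation holds. She should inject equal mass doses of both particles intravenously and harvest blood, tumor and major organs at 1, 4 and 24 hours and 7 days, using three mice each per time plus uninjected controls. Weighed samples are microwave-digested in 69% nitric acid for ICP-MS.

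She should plan for prolonged retention and place the first fraction where blood has cleared and tumor metal remains high, with 24 hours as her opening value.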